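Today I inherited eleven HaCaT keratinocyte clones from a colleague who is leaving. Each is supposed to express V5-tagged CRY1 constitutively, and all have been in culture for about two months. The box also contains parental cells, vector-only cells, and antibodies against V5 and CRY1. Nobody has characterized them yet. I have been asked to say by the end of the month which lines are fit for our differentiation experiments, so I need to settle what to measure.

Whatever CRY1 band I see will reflect weeks of feedback. The transgene represses CLOCK-BMAL1, native CRY1 production drops, and less PER remains to protect either form. A functioning line could end up below parental protein with its mRNA up tenfold. That isn't well enough documented to expect, but I mustn't filter on total protein. I'll confirm full-length V5 product, then run DBP qPCR on every positive, weak bands included. Lines that repeatedly repress DBP beyond control variation pass, and comparing their blots will tell me whether low protein recurs.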